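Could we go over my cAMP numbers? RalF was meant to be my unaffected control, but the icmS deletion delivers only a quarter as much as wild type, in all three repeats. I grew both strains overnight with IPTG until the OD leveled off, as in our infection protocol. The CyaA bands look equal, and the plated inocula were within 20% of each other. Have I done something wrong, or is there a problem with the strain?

Nothing here suggests a mistake, and I'd suspect the harvest time before the strain. RalF is largely IcmS independent, but cells lacking IcmS degrade DotL, the secretion system's coupling protein, as they enter stationary phase, so even RalF export falls. Equal bands, inocula and growth phase don't protect you, because only the mutant loses DotL.

Grow both strains from fresh patches in staggered dilutions. Induce in early exponential phase for about 2.5 hours and harvest in late exponential phase, while the OD is still rising. Dot/Icm already works then, so don't wait for peak motility. Compare with your overnight cultures on the same plate, and blot for DotL if you have an antibody. Include dotA and a dependent effector such as SdeA. If RalF recovers while SdeA stays low, adopt the new schedule for these assays.

The next possibility is poorer contact with the host cells. Spin the bacteria on at 200 g for five minutes, and plate cell-associated bacteria from washed parallel wells to see whether the strains differ.

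Less likely is a secondary mutation or polar effect, which would show up in every repeat from that stock. If the gap persists, complement icmS. Failure to rescue would make me try an independent deletion, whereas rescue means the drop really comes from losing IcmS, though possibly still through DotL. Overproducing DotL should relieve that indirect defect.

If a gap remains, keep your data, report each effector's mutant to wild-type ratio beside RalF's, and reserve "strongly dependent" for those well below it.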